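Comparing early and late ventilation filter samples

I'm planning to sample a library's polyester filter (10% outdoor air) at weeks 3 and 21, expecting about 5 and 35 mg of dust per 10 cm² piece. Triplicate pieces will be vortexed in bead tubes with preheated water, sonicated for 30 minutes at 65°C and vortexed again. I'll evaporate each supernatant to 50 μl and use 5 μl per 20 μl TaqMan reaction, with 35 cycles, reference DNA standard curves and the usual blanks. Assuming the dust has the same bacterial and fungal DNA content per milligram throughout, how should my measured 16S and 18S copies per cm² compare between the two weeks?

Seven times the dust should give seven times the 16S and 18S copies per cm², provided both extracts amplify equally well.

However, your method has no purification step, and evaporation concentrates humic substances, metals and salts along with the DNA. Each 20 μl reaction receives extract from roughly 0.5 mg of dust at week 3 and 3.5 mg at week 21. Both could be inhibited, the later much more so, and clean standards and blanks won't reveal it.

Expect well under a sevenfold rise, possibly an apparent fall or no amplification. Purify the extracts with an inhibitor-removal kit, then check dilutions and a spiked control before comparing weeks.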